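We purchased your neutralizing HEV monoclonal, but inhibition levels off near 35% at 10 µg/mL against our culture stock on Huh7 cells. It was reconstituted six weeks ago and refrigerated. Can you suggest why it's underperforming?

The likeliest cause is the form of the virus. HEV from culture supernatant is mostly quasi-enveloped, with a lipid membrane that hides the capsid from antibodies. A plateau near 35% would fit neutralization of just the exposed fraction, so adding more antibody is unlikely to help. Supernatant also contains abundant secreted ORF2, which can compete for binding.

To check, compare your stock with nonenveloped virus from washed cells, lysed by three freeze-thaw cycles and clarified. Use about 100 to 200 foci per well, titrate the antibody threefold from 30 µg/mL, and preincubate for one hour at 37°C, with an isotype control alongside. Strong inhibition of the lysate virus would show that the antibody works, and I'd use that preparation from then on. If you only have supernatant, bile salt treatment can expose the capsid, but remove the detergent before infection and include a treated control without antibody.

Storage is less likely, since partial loss of activity usually shifts the curve rather than capping it. Still, check six weeks against the datasheet limit, and freeze future vials in single-use aliquots.

If your stock is already from lysate, or both preparations resist, test binding by staining infected cells. Send us that result with the lot number, virus strain and titration curve so we can distinguish poor strain recognition from a faulty vial.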